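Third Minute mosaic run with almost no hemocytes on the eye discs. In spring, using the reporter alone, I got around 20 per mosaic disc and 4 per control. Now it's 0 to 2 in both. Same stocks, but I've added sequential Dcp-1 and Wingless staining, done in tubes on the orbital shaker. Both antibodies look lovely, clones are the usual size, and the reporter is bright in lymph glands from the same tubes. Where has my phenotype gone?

Most likely it went out with the washes. Hemocytes sit on the disc surface, and two rounds of staining on a shaker can strip even the recruited ones after fixation. Your controls fell too, which points to general loss. The bright lymph glands show that the reporter survives, but their cells are enclosed, so they tell you nothing about retention.

The quickest test is to split one batch of mosaic and control larvae, about ten discs per group. Process half exactly as in spring and half with the new protocol. If the first half gives roughly 20 and 4 again, you have your answer.

To keep both the hemocytes and the staining, I would make these changes:

1. Fix promptly in fresh 4% formaldehyde for 30 minutes, leaving the discs attached to the brain and mouth hooks so you have something else to hold.

2. Swap the shaker for gentle rotation. Start with three or four 10 minute washes in PBS with 0.1% Tween-20, adding liquid down the wall and keeping the tissue submerged. Don't skip washes or rely on static soaking, since loose hemocytes left on controls can also hide the difference. Staining will need more, so tally every wash and agitated incubation.

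3. Combine the primaries overnight at 4°C, then combine the secondaries. The usual rabbit anti-Dcp-1 and mouse anti-Wingless work together, which halves the handling.

4. Mount with a spacer and avoid sliding the coverslip. The useful wash range may not hold in every lab, so count both genotypes after zero to five washes and after full staining. Settle on a protocol that leaves controls low and consistent while mosaics keep cells, then hold it constant.

If mosaics still come out bare, take your counts from reporter-only discs washed as in spring and stain siblings for Dcp-1 and Wingless. When you need everything in one disc, image the hemocytes after those same washes, stain each disc in its own well, and align the images using clone outlines.

Only if the spring protocol also comes up empty would I look at the larvae, starting with stage, since Minutes develop late, then food and rearing temperature. Either way, don't treat these three runs as evidence against the phenotype, or pool them with the spring counts.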